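An immunologist would naturally assume that cells passing the standard dendritic cell gate are dendritic cells. I read today that in mouse colon some are unusual macrophages, which carry the expected surface markers and lack the one used to exclude macrophages. Counts come out too high until two further stains, CD14 and CD26, separate them.

My general note is that a label is exclusive only among the things it has been tested against. Elsewhere it may collect strangers and lend their properties to the target.

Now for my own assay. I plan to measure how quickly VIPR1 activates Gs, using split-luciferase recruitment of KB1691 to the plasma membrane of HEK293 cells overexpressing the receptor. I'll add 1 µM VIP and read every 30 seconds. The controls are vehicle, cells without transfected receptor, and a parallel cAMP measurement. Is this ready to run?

Not yet. KB1691 is my gate, Gs is the population I want, and Gq/11, which VIPR1 also activates, corresponds to the macrophages. Its quick, transient contribution would inflate the start of my curve, and I would attribute its timing to Gs. My negative controls lack both signals, and cAMP shows only that Gs is active, so none would expose this.

KB1691 and Nb37 both give a Gq/11-dependent response despite being called Gs sensors. Since I can't sort photons as one sorts cells, I have to silence the unwanted source. I'll pretreat half the suspension with the Gq/11 inhibitor YM-254890 at 1 µM for 30 minutes at 37°C, and half with 0.1% DMSO. The inhibitor stays in for the whole recording. Each half gets its own vehicle wells, and I'll take the Gs kinetics from the inhibited trace.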